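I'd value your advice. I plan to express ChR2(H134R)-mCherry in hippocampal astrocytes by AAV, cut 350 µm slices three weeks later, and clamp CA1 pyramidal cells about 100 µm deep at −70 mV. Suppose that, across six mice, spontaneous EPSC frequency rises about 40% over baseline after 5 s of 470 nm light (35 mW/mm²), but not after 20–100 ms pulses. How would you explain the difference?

Your long stimulus delivers 50 to 250 times as much light as the pulses, so both astrocyte activation and any direct effect of light would grow with duration. Heating is therefore worth sizing up. With a Q10 of roughly two to three, a 40% frequency increase needs about 3–5 °C. Over a typical objective field, your irradiance amounts to several milliwatts, of which a submerged, blood-free slice absorbs only a small fraction. My rough estimate is a rise of tenths of a degree, perhaps approaching one, which falls well short. Photodamage is also unlikely from five seconds of this exposure, especially if frequency recovers and holding current stays stable.

The biology gives a more natural account. Astrocytes have low input resistance and do not fire action potentials, so a brief ChR2 current has no spike to amplify it. Seconds of opening allow sodium and protons to accumulate, intracellular calcium to rise and potassium to leave. Released glutamate or ATP, or the raised extracellular potassium, can then increase presynaptic firing or release probability.

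I would explain the difference as a requirement for sustained astrocyte activation, assuming expression is confined to astrocytes as intended. Five seconds builds enough of a signal to increase excitatory input to CA1 cells, whereas 20–100 ms does not. The result does not identify the mediator, so I would not yet call it gliotransmission. TTX would separate increased firing from a change at terminals, and mCherry-only slices would provide a simple confirmation of ChR2 dependence, where I would expect little or no response.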